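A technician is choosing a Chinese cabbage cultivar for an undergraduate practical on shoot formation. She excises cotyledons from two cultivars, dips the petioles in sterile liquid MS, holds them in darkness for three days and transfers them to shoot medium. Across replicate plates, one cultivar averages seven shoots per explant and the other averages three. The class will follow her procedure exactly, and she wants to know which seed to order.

**1. When would such counts be a poor guide?**

They can mislead when the real experiment includes Agrobacterium, which depresses regeneration and increases the NAA requirement. One would then adjust NAA using infected explants and supply 50 µM tenoxicam at germination, as later dosing does not help.

**2. Does that apply here?**

It does not. The dip is sterile, so neither her explants nor the students' are infected.

**3. What should she do?**

She should order the cultivar averaging seven shoots and keep her media unchanged, because her counts already reflect classroom conditions.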